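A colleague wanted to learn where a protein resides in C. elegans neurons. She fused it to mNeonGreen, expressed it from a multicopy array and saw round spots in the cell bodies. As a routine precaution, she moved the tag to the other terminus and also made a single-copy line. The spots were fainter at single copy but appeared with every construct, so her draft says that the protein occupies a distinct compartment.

Her conclusion is premature, because every construct retained mNeonGreen. Despite being monomeric in vitro, this tag can form largely immobile neuronal foci unaided, even at single copy. She should image mNeonGreen alone, matching promoter, expression, neurons and age, and rebuild the fusion with monomeric EYFP (A206K), which stays diffuse by itself. Spots deserve trust if they survive that swap near native expression, are absent from the tag-only control and match a marker or antibody. Evidence for this artefact is limited, so hers may be real, but meanwhile they remain possible tag aggregates.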